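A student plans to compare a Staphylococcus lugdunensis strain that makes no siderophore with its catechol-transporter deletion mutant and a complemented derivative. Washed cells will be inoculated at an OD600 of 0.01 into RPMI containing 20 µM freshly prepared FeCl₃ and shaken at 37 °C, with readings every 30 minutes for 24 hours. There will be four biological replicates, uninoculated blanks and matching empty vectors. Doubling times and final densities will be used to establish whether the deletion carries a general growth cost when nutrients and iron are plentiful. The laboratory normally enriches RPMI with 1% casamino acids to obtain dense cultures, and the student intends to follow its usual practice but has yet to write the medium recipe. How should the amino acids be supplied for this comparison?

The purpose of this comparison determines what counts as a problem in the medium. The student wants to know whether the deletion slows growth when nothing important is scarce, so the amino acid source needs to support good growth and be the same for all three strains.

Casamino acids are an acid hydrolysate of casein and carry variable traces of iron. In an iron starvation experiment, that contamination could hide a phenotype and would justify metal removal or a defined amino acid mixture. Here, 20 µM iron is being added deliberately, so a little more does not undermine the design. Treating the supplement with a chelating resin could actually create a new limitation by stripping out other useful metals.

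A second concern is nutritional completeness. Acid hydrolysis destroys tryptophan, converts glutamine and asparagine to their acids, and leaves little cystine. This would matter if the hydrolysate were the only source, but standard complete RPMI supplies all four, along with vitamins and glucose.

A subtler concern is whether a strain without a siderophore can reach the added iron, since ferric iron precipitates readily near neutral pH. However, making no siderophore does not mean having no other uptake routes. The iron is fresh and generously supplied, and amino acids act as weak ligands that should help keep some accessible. Could the supplement also contain something that delivers iron through the catechol transporter? An undefined hydrolysate cannot be assumed free of such compounds. If iron were scarce, they could feed the parent and complemented strain while leaving the mutant starved, and an uptake defect would look like a general growth cost. The same uncertainty would spoil a control meant to contain no iron carrier.

This comparison, however, supplies 20 µM fresh ferric chloride precisely so that growth does not depend on scavenging. With iron plentiful and its other uptake routes intact, the mutant should have no need of any carrier that the supplement happens to contain. Purified amino acids would therefore add work without improving the answer.

The student should use the usual 1% casamino acids, or 10 g per litre of RPMI, and grow all three strains in the same batch of medium. Matching doubling times and final densities would argue against a general growth cost under these conditions, while a defect reversed by complementation could be attributed to the deletion.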